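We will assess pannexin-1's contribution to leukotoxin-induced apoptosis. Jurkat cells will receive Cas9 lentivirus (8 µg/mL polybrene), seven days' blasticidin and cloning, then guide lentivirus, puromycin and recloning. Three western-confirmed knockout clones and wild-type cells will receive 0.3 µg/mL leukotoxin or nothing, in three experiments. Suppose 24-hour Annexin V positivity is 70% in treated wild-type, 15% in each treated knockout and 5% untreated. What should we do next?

Your knockouts go through much more handling than the wild-type cells, so it is worth asking whether that alone could cut toxin-induced Annexin V positivity from 65 to 10 points above background. Polybrene alters surface charge, but it will be gone weeks before the assay. Blasticidin and puromycin kill by blocking translation, and survivors escape by inactivating the drugs, so there is little pressure to lose apoptosis. Lentiviral insertion or off-target cutting is unlikely to disable it in three separate clones. General death resistance would have to be profound to explain your result, and I think that is unlikely.

The first cloning step deserves more attention, because all three knockouts presumably share one Cas9 founder. Assuming this is the Aggregatibacter leukotoxin, killing depends on LFA-1, whose expression can vary among Jurkat subclones. A founder with little LFA-1 would pass resistance to all three. You would need to have picked a markedly resistant founder from a mostly sensitive population, which is possible but less likely than a real knockout effect.

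The stain could also mislead, since pannexin-1 admits some dyes, such as TO-PRO-3, into apoptotic cells. Annexin V binds phosphatidylserine on the outside and needs no channel, so that artefact should not explain this difference.

The likeliest reading is that pannexin-1 is needed for most of the apoptotic response at this dose and time, roughly 85% of it. Next, re-express guide-resistant PANX1 in the knockouts at near-normal levels, alongside empty vector and the Cas9 parent carrying a non-targeting guide. Include CD11a/CD18 staining, cleaved caspase-3 and a staurosporine arm. I expect the parent to be sensitive, rescue to move positivity back towards 70%, and the knockouts still to die with staurosporine. You can then test whether the channel acts through ATP release and purinergic signalling.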